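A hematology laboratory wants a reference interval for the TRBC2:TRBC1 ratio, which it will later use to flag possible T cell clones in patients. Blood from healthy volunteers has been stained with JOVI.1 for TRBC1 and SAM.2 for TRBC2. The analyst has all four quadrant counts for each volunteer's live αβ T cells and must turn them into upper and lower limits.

The usual calculation compares the two single-positive quadrants, which assumes that both antibodies find all their targets. SAM.2 may not.

Let a and b be the true TRBC1 and TRBC2 fractions, and let s be the share of TRBC2 cells detected. With TRBC1 well resolved, and ignoring rare double positives:

- The observed TRBC2 fraction is sb.
- The observed ratio is sb/a.
- Normalizing to single positives gives sb/(a + sb), which still depends on s.
- The double-negative quadrant gains (1 − s)b.

If s were 0.75, a true ratio of 1.6 would read 1.2. Because s varies between donors, no fixed correction repairs the interval.

The last expression supplies a check, which matters because laboratories' experiences differ. Require two separate clusters and no more than about 3% double negatives. Otherwise, restain with another reagent, such as JX1.1 or KFNM, and validate it before setting limits.

Since a + b ≈ 1 in health, 1 − a estimates b when TRBC1 shows two clean peaks. That fallback cannot extend to patients, whose cells may show spurious dim TRBC1 subsets or lack both chains. Build this interval on validated dual staining.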